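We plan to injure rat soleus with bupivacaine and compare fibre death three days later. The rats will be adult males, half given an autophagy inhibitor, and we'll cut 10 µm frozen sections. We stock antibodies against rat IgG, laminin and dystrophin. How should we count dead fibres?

Your obvious option, IgG uptake, would make one marker define death in an unfamiliar physiological state. Outside their tested settings, markers often collect extra populations. A fly genetic driver meant for GABA-releasing neurons also labels larval insulin-producing cells, so growth effects can be credited to the wrong neurons.

Your extra population could be living, permeable fibres, making the inhibitor look deadlier than it is. In cardiotoxin-injured mice with reduced autophagy, fibres across most of a section can admit IgG and internalise dystrophin, yet apparently survive. In rats, that is only a suspicion.

Stain whole sections for IgG, laminin and nuclei. Score positive fibres with normal size and shape, peripheral nuclei and no surrounding infiltrate as leaky, separately from necrotic ones. Then examine additional rats around day 6. Survivors should be full-sized and IgG-negative, and replacements small and centrally nucleated.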